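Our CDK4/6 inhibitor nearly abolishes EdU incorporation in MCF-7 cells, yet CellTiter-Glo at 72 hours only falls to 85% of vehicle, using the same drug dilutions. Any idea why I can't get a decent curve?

The drug is working, but ATP is a poor proxy for cell number here. Cells arrested in G1 by CDK4/6 inhibition keep growing, accumulating mitochondria and ATP, so fewer, larger cells give nearly the same CellTiter-Glo signal. I would change the experiment in this order:

1. Count Hoechst-stained nuclei, or use a DNA assay such as CyQUANT if you lack an imager. MTT, resazurin and protein stains share the cell size problem.
2. Keep the vehicle wells growing throughout, because confluent controls shrink the difference. Try 1,000 to 2,000 cells per well in a 96-well plate, aiming to finish below 80% confluence.
3. Extend treatment to five or six days, refreshing drug and medium on day three, since MCF-7 cells may only double twice in 72 hours.
4. Count a spare plate at dosing and calculate growth rate (GR) metrics. Even immediate arrest leaves 25% of the vehicle count after two doublings, so don't force the curve through zero.

To confirm quickly, compare counts and CellTiter-Glo in parallel vehicle and top-dose wells. Higher ATP per treated cell supports enlargement, whereas similar counts point to crowded or slow-growing controls.

If you need a potency value now, fit the percentage of EdU-positive cells across your existing dilutions, adding lower doses if they are all fully inhibited.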